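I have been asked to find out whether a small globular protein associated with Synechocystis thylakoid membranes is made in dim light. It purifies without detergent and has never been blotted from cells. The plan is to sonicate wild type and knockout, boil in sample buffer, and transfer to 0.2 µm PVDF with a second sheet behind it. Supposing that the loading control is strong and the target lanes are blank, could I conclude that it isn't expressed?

The obvious fear is that a small protein will pass through the membrane, but probing the backing sheet covers that.

What bothers me more is that I would be describing living cells from cooked material alone. Heat sorts a mixture by toughness, and the survivors make the whole look sound. Pepsin digests of the milk protein lactoferrin are like this: stopping the digestion with heat can greatly weaken their antibacterial action, possibly by unfolding or clumping active fragments, although the best-known peptide tolerates it.

My loading control might be just such a survivor. If the target isn't, I would underestimate it and call an expressed protein absent. I can't know that for this protein, but I can't plead its solubility either. Bacterial ComFC is also small, globular, membrane-associated and purified without detergent, and boiling in SDS can abolish its band, perhaps by aggregation.

A blank boiled lane would therefore settle nothing. I will lyse on ice with protease inhibitors and split each extract in reducing Laemmli buffer, giving one part 15 minutes at room temperature and the other five at 95 °C, then load them equally side by side. A band found only in unheated wild type would make the boiled result a false negative. If both are blank, I will try an unboiled membrane fraction, spike purified protein into unboiled extract to find my detection limit, and claim no more than "not detected".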